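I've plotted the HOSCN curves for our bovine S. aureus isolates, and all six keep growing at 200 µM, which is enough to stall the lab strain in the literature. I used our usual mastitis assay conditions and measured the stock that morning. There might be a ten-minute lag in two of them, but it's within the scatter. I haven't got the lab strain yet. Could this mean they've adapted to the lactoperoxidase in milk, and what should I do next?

It could, but the assay conditions are the likelier explanation. A published 200 µM threshold won't transfer across media and inocula, and S. aureus is already fairly tolerant through its HOSCN reductase, MerA.

1. Check the medium. In RPMI, despite its low thiol content, even a lab strain can grow through 200 µM that would stall it in LB. Your isolates may differ, so run them in LB and your usual medium with the same stock. If your assay uses milk, HOSCN may disappear quickly. Add 200 µM to cell-free medium and to buffer, then assay with TNB at 0, 10, 30 and 60 minutes against matching blanks. Spin milk samples through a 10 kDa filter first.

2. Get the lab strain, ideally with a merA mutant as a sensitive control. Until it stalls in your hands, you can't call the isolates tolerant.

3. Repeat in the medium and at the cell density your 200 µM figure applies to, or use exponential cells in LB at an OD540 of 0.5. Try 0, 100, 200, 400 and 800 µM with three independent cultures, and compare delays against each strain's untreated curve. I'd disregard the ten-minute lag for now.

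If the lab strain also grows through 200 µM in your usual assay, the conditions explain the discrepancy. If your isolates consistently tolerate more side by side, compare merA sequence and expression, and add human and bovine isolates from several lineages, since shared ancestry can look like adaptation to milk.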